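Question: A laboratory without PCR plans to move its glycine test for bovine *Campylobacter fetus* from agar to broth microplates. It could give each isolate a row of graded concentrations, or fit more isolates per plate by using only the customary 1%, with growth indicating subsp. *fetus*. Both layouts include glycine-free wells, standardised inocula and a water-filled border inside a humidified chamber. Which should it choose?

Model answer: Evaporation is the familiar microplate worry, but the border and humid chamber address it.

What matters more is that the compact layout reduces a graded property to one verdict, hiding real cases just across the line. Brain imaging software does this when it drops dim parts of a scan, so that cortex darkened by recording equipment appears inactive. Here, unusually tolerant subsp. *venerealis* could be reported as subsp. *fetus*, concealing venereal infection.

Choose the graded row. On agar, *venerealis*, including biovar intermedius, can tolerate 1.1% glycine, so naming *fetus* requires growth above that. A similar overlap in broth is only suspected, and its limit may differ. Try 0, 1.0, 1.1, 1.2, 1.3 and 1.5% with genetically typed *fetus*, classical *venerealis* and intermedius. Adopt the cutoff, for presumptive identification, only if all grow without glycine and *fetus* alone grows above 1.1%.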